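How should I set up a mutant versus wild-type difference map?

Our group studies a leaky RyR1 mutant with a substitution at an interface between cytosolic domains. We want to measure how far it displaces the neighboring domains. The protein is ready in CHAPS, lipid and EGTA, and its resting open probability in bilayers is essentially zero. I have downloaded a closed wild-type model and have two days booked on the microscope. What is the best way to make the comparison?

Most people would refine one mutant map and overlay it on the deposited closed model. That risks measuring gating movements and blaming them on the substitution. CHAPS with lipid can drive a sensitized receptor mostly open without agonists, even when it is silent in bilayers and wild type remains closed.

Before your session, record both proteins with 2 mM ATP at 40 nM free calcium. A much stronger mutant response warns of a possible open majority. This behavior is not established for all mutants, so follow up with pilot grids.

Prepare your own wild type with the same detergent, buffer, support and processing, and judge class fractions only against it. Label classes by their inner helices and gate radius, since a half-shifted cytosolic region can accompany an open pore.

If the samples share no state, try adding calcium-free calmodulin to both, which may give each an open and a closed class. Then measure displacements between like states. Collect enough for the mutant's closed class even if it is small, because the largest differences may lie there.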